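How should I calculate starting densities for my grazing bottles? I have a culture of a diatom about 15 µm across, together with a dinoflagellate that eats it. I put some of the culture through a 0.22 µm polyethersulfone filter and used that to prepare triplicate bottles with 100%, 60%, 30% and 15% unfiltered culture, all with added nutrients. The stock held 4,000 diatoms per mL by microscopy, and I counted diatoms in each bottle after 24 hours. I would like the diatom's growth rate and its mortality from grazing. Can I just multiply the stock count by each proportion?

Yes, multiplying is right for your experiment.

That shortcut fails when the organisms being counted can get through the filter. With natural coastal prokaryotes, roughly a tenth commonly pass a 0.22 µm membrane, mostly small cells with a different taxonomic makeup from those retained. Starting abundance then becomes N × [D + (1 − D) × f], where N is the undiluted count, D is the unfiltered fraction and f is the fraction passing.

You are counting a 15 µm diatom, which is nearly seventy times wider than the rated pore size. An intact membrane retains it, so f is zero and the expression reduces to N × D. Any bacteria in your filtrate do not enter a microscope count of diatoms.

Here is the calculation.

1. Multiply 4,000 cells per mL by each proportion. Your 100%, 60%, 30% and 15% bottles started at 4,000, 2,400, 1,200 and 600 cells per mL.

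2. Calculate net growth for every bottle as k = ln(Nₜ/N₀)/t. Here Nₜ is the final diatom count, N₀ is the starting value above and t is one day.

3. Plot k against D, entered as 1, 0.6, 0.3 and 0.15. Keep the replicates as separate points so that their scatter contributes to the uncertainty.

4. Fit the line k = µ − gD. The intercept µ estimates diatom growth without grazers, and g, the negative of the slope, estimates grazing mortality in the undiluted culture. Both have units of per day.

5. Inspect the residuals. If the plot flattens in the denser bottles, feeding may have been saturated, and a straight line would describe it poorly.

6. Report both rates with confidence intervals, noting that growth was measured with added nutrients.

Your existing counts are enough for all of this, and they need no adjustment for the diluent.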